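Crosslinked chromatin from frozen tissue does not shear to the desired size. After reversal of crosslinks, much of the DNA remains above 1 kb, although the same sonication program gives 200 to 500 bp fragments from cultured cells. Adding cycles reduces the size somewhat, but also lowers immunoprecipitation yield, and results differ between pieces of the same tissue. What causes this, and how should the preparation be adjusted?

The likeliest cause is uneven fixation combined with incomplete release of nuclei. Tissue pieces become overfixed outside while remaining underfixed inside, and matrix and debris protect chromatin from shearing. Extra cycles then damage the epitopes on chromatin that has already fragmented. Too much tissue per tube is the next suspect, and would also explain the variation between pieces.

Pulverize the tissue under liquid nitrogen and weigh out equal portions, about 20 to 30 mg, without letting them thaw. Suspend the powder directly in 1 mL of fresh 1% methanol-free formaldehyde in PBS, rotate for 8 to 10 minutes at room temperature, and quench with 125 mM glycine for 5 minutes. Wash cold, Dounce in hypotonic buffer containing 0.5% NP-40 and protease inhibitors, and pass through a 70 to 100 µm strainer. Check for free nuclei under the microscope before continuing. Fatty or fibrous tissue may also need a sucrose cushion.

Lyse the nuclei for 10 minutes and match the volume and nuclear concentration to your cultured cell preparation. Shearing in 0.5 to 1% SDS helps if your instrument's protocol allows it, but dilute to about 0.1% before immunoprecipitation. Keep samples cold without precipitating the SDS, and spin out debris afterward.

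To separate the causes, use one batch of powder to compare 5 and 10 minutes of fixation at the usual and one-third loading, sampling at three sonication times. Improvement with shorter fixation indicates overfixation, while improvement on dilution indicates overloading. Treat the aliquots with RNase and proteinase K, reverse at 65°C overnight and purify before sizing, since residual crosslinks can mimic long fragments. Choose the mildest condition that gives mostly 200 to 700 bp and good enrichment by qPCR.

If the chromatin still resists, digest the fixed nuclei with titrated micrococcal nuclease and sonicate briefly to release it. For histone marks, native ChIP or CUT&RUN on unfixed nuclei avoids shearing altogether.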